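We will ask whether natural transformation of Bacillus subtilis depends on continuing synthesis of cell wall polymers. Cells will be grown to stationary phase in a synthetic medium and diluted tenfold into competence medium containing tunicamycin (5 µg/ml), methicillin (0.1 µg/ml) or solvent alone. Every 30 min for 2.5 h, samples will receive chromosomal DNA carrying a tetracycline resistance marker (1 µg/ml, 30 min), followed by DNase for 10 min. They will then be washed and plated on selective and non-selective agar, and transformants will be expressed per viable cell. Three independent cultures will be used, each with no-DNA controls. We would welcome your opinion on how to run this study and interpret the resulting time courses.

Tunicamycin preferentially inhibits TagO, which starts wall teichoic acid synthesis, but at higher exposure it also inhibits MraY and hence peptidoglycan synthesis. Methicillin inhibits cross-linking while allowing glycan synthesis to continue. The drugs therefore ask different questions, and neither removes existing polymer immediately.

Both could also alter the denominator. Competent cells are growth-arrested, so killing their growing neighbours would raise transformants per viable cell without improving uptake. A twofold loss could double the ratio, which matters for a subtle effect but cannot explain a tenfold fall. The planned non-selective plates will reveal such losses.

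Washing could lyse weakened cells, but gentle handling in isotonic medium should limit this. Solvent is controlled if matched across arms, DNase acts outside the cells, and washing makes drug carryover negligible.

The study can run as planned, with transformants per millilitre, viable counts and optical density plotted beside the ratio. The likeliest result is a competence peak that tunicamycin depresses and low-dose methicillin largely spares. With viability preserved, that would implicate new teichoic acid synthesis, whereas a shifted peak would indicate altered timing. A higher ratio with unchanged transformant numbers would indicate enrichment. A comG reporter and a DNA-binding assay would then separate failure to develop competence from failure to capture DNA.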